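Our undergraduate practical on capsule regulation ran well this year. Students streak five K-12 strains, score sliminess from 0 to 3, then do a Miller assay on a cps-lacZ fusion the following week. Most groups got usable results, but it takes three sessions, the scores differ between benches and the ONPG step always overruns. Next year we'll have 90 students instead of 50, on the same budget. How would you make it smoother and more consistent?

I'd cut it to two sessions by supplying ready-grown cultures and running the assay alongside the streaking. Thirty groups of three should keep consumables close to this year's, if students worked in pairs.

1. In session one, students streak plates and assay your cultures. Grow one batch per strain, matching the plates' medium and temperature, measure the OD600 yourself and dispense chilled aliquots.
2. Shorten the Miller assay by mixing 20 µl of culture with 80 µl of premade CTAB/deoxycholate permeabilisation solution, which avoids chloroform. Add 600 µl of buffered ONPG (1 mg/ml), then stop with 700 µl of 1 M sodium carbonate.
3. Stop everything at a fixed time, say 20 minutes, since waiting for weak strains to turn yellow is a likely cause of your overruns. Rehearse beforehand and dilute strong strains to keep A420 below 1.
4. Incubate all plates together at 30°C, using one batch of agar, then refrigerate them. Temperature and plate dryness both affect mucoidy.
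5. In session two, students score coded plates independently against photographs defining 0 to 3, then compare class medians with the pooled Miller units. Have them rank expression from the Miller units alone. Sliminess can also reflect how much capsule is shed, so a mismatch needn't be their mistake.

If spectrophotometer queues are the bottleneck, read the stopped, spun reactions in a borrowed plate reader. If time is still tight, give each group three strains, including both controls. Keep your rehearsal data for groups whose assay fails.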